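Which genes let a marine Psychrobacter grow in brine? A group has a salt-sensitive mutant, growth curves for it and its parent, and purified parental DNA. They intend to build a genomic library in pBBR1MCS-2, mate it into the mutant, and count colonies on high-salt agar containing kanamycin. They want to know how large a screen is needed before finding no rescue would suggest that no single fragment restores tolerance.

The usual calculation counts library clones in E. coli, which assumes that they can become established in the mutant. In Psychrobacter, pBBR1MCS-2 may arrive and never replicate.

A rescued colony needs a maintained plasmid and the right insert. Let R be the number of recipients, t the fraction receiving DNA, m the fraction of those maintaining it, and f the fraction of clones that rescue. For a well-represented library:

Expected rescues = R × t × m × f.

P(no rescue) ≈ exp(−R × t × m × f).

A 95% chance of rescue therefore needs about 3/f established transconjugants. If m is zero, no screen is large enough, and blank plates say nothing about salt tolerance.

Unless a backbone is already validated in this mutant, choose a shuttle with a native Psychrobacter replicon. Reports on plain pBBR1 conflict, so test both empty at ordinary salinity. Transconjugants per recipient estimates t × m, though inserts may lower it. Recover intact plasmid, check unselected retention over the screen's duration, and only then build the library.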